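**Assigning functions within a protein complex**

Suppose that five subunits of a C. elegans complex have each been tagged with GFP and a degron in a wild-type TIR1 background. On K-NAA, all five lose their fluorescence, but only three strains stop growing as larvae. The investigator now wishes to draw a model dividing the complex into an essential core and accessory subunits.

The label "accessory" rests on a negative that another auxin could overturn. IAA and K-NAA sometimes produce different phenotypes from the same target, though how often is unknown. Neither is always stronger, and GFP loss does not predict the outcome. Before drawing the model, grow every strain on each compound separately at 4 mM, with matched ethanol, plain-medium and TIR1-only controls. Reproducible arrest on either, with healthy controls, marks a subunit as required. Call it provisionally accessory only when both give normal development and verified depletion.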